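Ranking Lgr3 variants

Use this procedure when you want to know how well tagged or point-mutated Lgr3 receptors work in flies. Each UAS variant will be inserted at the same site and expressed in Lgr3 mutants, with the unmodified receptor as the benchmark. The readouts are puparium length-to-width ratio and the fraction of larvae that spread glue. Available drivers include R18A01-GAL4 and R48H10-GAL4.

1. Compare larvae carrying only a driver, with Lgr3 intact, against driver-free siblings. R18A01-GAL4, derived from an Lgr3 enhancer, blocks glue spreading in some animals by itself.
2. Record the readouts separately, because shape stays normal despite this interference.
3. Keep R18A01 out of the test genotypes. Even unmodified receptor rescues spreading only partly with it, so sound variants could look behaviorally defective.
4. Confirm that R48H10-GAL4 is harmless alone in your stocks, then rank the variants with it. It covers the candidate neurons and supports full rescue of both readouts.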